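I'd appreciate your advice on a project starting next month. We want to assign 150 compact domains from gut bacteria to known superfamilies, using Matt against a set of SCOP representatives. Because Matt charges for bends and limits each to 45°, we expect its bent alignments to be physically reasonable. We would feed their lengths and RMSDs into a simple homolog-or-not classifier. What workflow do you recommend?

Change the RMSD that goes into the classifier. Those restrictions still leave Matt enough freedom to improve decoy fits greatly, and for distant domains the bent figure gives poorer separation than an unbent one. I would proceed as follows.

1. Align your queries, along with a training set of known homologs and random decoys. Save the correspondences from the bent stage, before the last pass adds short segments.
2. Leave the fragment transformations behind. Using the coordinates as you supplied them, find one Kabsch rotation and translation for all N matched Cα pairs and compute the RMSD. This is the essential change.
3. Give each pair the score RMSD − mN, and call those below a threshold homologous.
4. Set m and the threshold for maximum decoy rejection at a sensitivity of 90% or more.
5. Test on withheld superfamilies with realistic decoys, looking through the missed relatives for hinged proteins.

Use that classifier for the 150 assignments, and save the bent models for viewing confirmed relatives.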